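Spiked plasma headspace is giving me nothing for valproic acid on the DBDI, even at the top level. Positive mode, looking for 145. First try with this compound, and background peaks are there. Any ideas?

Switch to negative mode and look for the deprotonated molecule at m/z 143.108. Valproic acid protonates poorly but readily loses a proton, so an empty 145 isn't surprising. Scan about m/z 50 to 350 with gentle inlet settings, since you may also see the dimer at 287 or adducts. Stay with full scan or SIM, because 143 gives few useful fragments.

The other likely problem is that hardly any is reaching the headspace. Its pKa is about 4.8, so at plasma pH more than 99% is the involatile anion, and much of it is bound to albumin. Bring the sample to about pH 2 with a nonvolatile acid. As a starting point, put 200 µL of plasma, 200 µL of 1 M phosphoric acid and about 0.2 g of sodium chloride in a 10 mL vial, check the pH on a spare, and hold it sealed at 60 to 70 °C for 15 minutes. Avoid formic and acetic acids, whose vapours compete for charge. It also boils at around 220 °C and sticks to cold surfaces, so keep the transfer line short and at 120 to 150 °C, and warm any syringe.

To find where you're losing it, first hold a little of the free acid near the inlet, as the sodium salt won't give useful vapour. Then run acidified water spiked at 100 µg/mL, followed by acidified plasma at the same level. Failure with the free acid points to the source or MS settings, failure with water points to transfer, and failure only with plasma points to pH, binding or suppression.

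If it's still weak, extract the acidified plasma into hexane and vaporise a microlitre or two in a heated inlet, or use headspace SPME with thermal desorption. Once you have signal, add deuterated valproic acid as the internal standard and run unspiked plasma, because endogenous octanoic acid has exactly the same mass. Leave blanks after the high standards, as it tends to linger.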